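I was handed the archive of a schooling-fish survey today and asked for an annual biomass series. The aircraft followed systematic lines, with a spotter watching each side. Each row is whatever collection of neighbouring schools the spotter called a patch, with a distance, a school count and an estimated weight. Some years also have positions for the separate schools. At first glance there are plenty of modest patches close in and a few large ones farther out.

My reflex is to say that small patches get missed at range and fit a size-dependent detection curve. That requires "patch" to mean the same thing everywhere, and here I doubt it does. Schools lying across the track could become two entries, one per spotter, whereas the same schools seen from afar become one. I would get this very pattern with nothing lost. The curve could pass its fit checks and still compensate for fish already in the log. A false p of 0.8 would put me a quarter too high.

I need quantities that ignore how the schools were bundled. So I will start by cutting distance into equal bands and plotting total schools and total biomass, with entry counts and schools per entry for comparison. I will look at the pooled data and each year, using school positions where I have them. Resampling transects will show whether a handful of monster patches is propping up the outer bands.

Then I choose. If totals slope down, I either retreat to a narrower range or fit detection to single schools with their biomass as a covariate. If they are flat out to w, I take the strip estimate, ΣB/(2wL), using biomass within w and searched length L. I will bootstrap its interval and see whether shrinking w moves it. Keeping whole patches that cross the edge is tolerable for a consistent index, though it overstates absolute density.

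To compare years, I will calibrate spotters from independent estimates of shared schools and within-flight counts. I will model biomass per sighting as gamma and counts as Tweedie, both with log links, giving counts offsets for log effort and log observer efficiency. Weather terms get chosen by AIC and checked with simulated residuals, and sparse strata get random space-time interactions. Finally, I multiply predictions under common conditions and sum by area, carrying both errors through.

I have no check against true abundance, so I will label this a relative index.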